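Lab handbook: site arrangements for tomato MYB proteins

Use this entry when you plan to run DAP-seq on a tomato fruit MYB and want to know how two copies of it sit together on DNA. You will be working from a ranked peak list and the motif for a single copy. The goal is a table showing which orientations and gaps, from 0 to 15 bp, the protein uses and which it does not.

Count consensus pairs for wide gaps, but use full-length dimer matrices for tight ones. When two copies of Arabidopsis AtMYB2 bind facing outward, 0–1 bp apart, in vitro, one half-site prefers entirely different bases from the monomer. Pair counting can thus miss even the commonest dimer site. Some relatives also have altered halves, though most lack these particular sites, so check each tomato protein.

1. Run high-throughput SELEX with full-length protein and 101-bp random inserts. Build matrices from enriched seeds and their single-mismatch neighbors, allowing several per arrangement. Force neither half to resemble the monomer. This matters most, because that constraint would exclude the site you are checking for.

2. Scan real and shuffled peaks with each matrix, starting at p = 0.00001. Divide real by shuffled hits to correct for chance matches. Matrices are protein-specific and tolerate mismatches, which may account for some of their advantage over strings.

3. Change the informative bases in any altered half and rescan. Matches should drop severalfold. If they hardly move, the normal half may be supplying the enrichment.

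4. Score bound and unbound 200-bp genomic windows by their best match. Compare precision–recall area for monomers alone and with each dimer added. A gain supports the altered motif, although accuracy stays low. Wide dimers can bind strongly while adding little.

5. For any borrowed matrix, simulate selection using only your protein's own looser motif. If the enrichment reappears, motif overlap suffices to explain it.

6. Confirm that two copies bind by gel shift, titrating protein against intact, mutated-half and single-site probes.

Without SELEX, align and orient monomer matches in peaks and seek non-consensus words at the tight partner's position, using matches outside peaks as background. If a word recurs, try building a matrix and continuing from step 2 on peaks withheld from that search.

Until you have matrices, enter unenriched tight gaps as "unresolved."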